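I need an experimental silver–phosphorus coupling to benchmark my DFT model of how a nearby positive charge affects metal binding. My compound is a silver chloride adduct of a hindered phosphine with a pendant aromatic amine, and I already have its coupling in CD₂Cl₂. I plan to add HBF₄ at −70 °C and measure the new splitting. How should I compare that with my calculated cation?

Protonate with one equivalent of cold HCl, or there may be no silver coupling to measure. Triflic acid can give AgCl and phosphonium even cold, and HBF₄, though untested, probably will too. Extra chloride apparently keeps silver on phosphorus as a dichloroargentate zwitterion, so model that species in place of your cation. Start at −70 °C, then warm to between −60 and −50 °C to resolve the doublet, going no higher to avoid decomposition. Only one ligand supports this window, so check stability, and benchmark only a splitting that survives proton decoupling.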